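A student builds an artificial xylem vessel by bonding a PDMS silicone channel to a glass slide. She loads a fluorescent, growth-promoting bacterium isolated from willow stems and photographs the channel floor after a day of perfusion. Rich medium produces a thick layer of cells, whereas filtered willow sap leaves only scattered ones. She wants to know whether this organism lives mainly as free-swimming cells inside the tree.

**1. Do the images establish a free-swimming lifestyle?**

No. Her device supplies the vessel's fluid but lacks its cellulose-rich wall. Bacteria that stick to bare materials in rich medium may fail to do so in sap, even when they can grow. Heavier loading leaves that mismatch in place.

**2. What should she change first?**

She should line the channel with dopamine-anchored carboxymethyl cellulose. She fills it with 20 mg/mL aqueous conjugate containing 20 µL of 1 M NaOH per mL, leaves it overnight at 37°C, and flushes three times. Calcofluor White fluorescence in a spare channel confirms the lining. She then compares lined and bare channels in both fluids, including cell-free controls, and measures the fraction covered in ten or more fields. Flow should be equal and slow, since stagnation and fast flow can both reduce biofilm.

**3. What would greater coverage in lined channels mean?**

It would show that the original surface concealed a capacity for biofilm. It would not prove cellulose recognition, because wettability or dopamine could be responsible. The approach has little validation, so she needs independent repeats.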